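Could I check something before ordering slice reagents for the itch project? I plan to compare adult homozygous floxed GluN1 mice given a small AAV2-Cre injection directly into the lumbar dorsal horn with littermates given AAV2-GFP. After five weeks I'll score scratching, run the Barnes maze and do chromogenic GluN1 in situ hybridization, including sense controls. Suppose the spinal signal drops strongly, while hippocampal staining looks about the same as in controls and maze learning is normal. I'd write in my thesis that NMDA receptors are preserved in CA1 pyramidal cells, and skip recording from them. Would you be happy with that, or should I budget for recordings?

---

What would have to happen for CA1 to lose its receptors? Cre would need to reach those cells and recombine both alleles. Is that plausible from a small lumbar injection? AAV2 spreads only a short distance in tissue. Its retrograde transport is limited, and CA1 pyramidal cells do not project to the lumbar cord anyway. Some vector could leak into the cerebrospinal fluid. It would be heavily diluted and far from the hippocampus, so I would expect negligible recombination there.

Could the floxed allele itself lower expression? Both groups are homozygous littermates, so that would not confound the comparison. The virus is also given to adults. That removes the worry about germline or developmental Cre activity that comes with driver lines.

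Could the staining hide a loss? Chromogenic in situ hybridization is only roughly quantitative, and it could miss scattered negative cells. Normal maze learning is also weak evidence alone, since mice can learn despite substantial hippocampal receptor loss. But these limits matter mainly when there is a reason to suspect deletion. I see no credible route to it here. The strong spinal drop also shows that the probe detects the loss of transcript after recombination, and the sense controls address background.

What about the gap between message and protein? Five weeks gives time for a deletion to show in the RNA. With the gene intact and its message unchanged, I have no specific reason to expect the receptors to disappear. Recordings would matter if the thesis made claims about current amplitudes or plasticity. Your claim is only that a spinal manipulation spared a distant region.

Yes, I would be happy with that, and I am quite confident. Go ahead as planned, and report that CA1 receptors are preserved as judged by GluN1 expression, with normal spatial learning in support. I would not budget for recordings.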